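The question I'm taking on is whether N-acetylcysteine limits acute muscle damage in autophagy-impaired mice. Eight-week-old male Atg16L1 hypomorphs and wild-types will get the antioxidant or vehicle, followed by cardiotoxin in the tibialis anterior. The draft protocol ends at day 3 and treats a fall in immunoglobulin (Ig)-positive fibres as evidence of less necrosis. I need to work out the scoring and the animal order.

Above all, I must keep normal-looking Ig-positive fibres outside the lesion apart from my necrotic count. In hypomorphs, most fibres out there contain Ig at day 3, while wild-types have no such zone. Three days later the region is Ig-negative, with dystrophin at the sarcolemma again. I take that as probable survival, remembering that these are uncounted images and no fibre was followed through time. If the antioxidant merely reduced this leakiness, the draft protocol could have me claiming it prevents death.

I'll go over whole sections stained for Ig and nuclei in all four groups. To be called leaky, a positive fibre must have normal size and shape, peripheral nuclei and no infiltrate beside it. Damaged fibres inside the infiltrated lesion stay necrotic, and with vehicle I expect them at around five times the wild-type density in mutants.

Could dystrophin or nNOS sort them for me? No, both appear inside leaky and necrotic fibres alike at day 3. Endogenous Ig might add to that staining, so I need a control without primary antibody.

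For numbers, my first attempt will be to score entire sections under coded labels, with thresholds from each group's uninjured controls, and report leaky and necrotic percentages side by side. That approach has no established accuracy.

The order must therefore include uninjured animals and a second injured cohort for day 6. In the corresponding region, full-sized, Ig-negative fibres with peripheral nuclei and sarcolemmal dystrophin will support survival, even with dystrophin fainter than wild-type. Uninjured mutants can already contain small, centrally nucleated fibres, so only a surplus will suggest replacement. I'll confirm that with embryonic myosin.

Any group without leaky fibres gets the ordinary count. In the others, I'll add leaky fibres to necrosis if their region has been replaced and leave them out if it is intact. I'll judge whether the antioxidant prevents fibre death from those final totals.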